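In MetaQSAR, a database of mammalian substrate–metabolite pairs, labelling changed atoms with RXNMapper reproduces experts' sites of metabolism exactly in about half of reactions, against two thirds with plain maximum common substructure (MCS) alignment. Treating atom mappers, which pair atoms before and after a reaction, as interchangeable therefore costs accuracy. LocalMapper, machine-learned like RXNMapper, ties MCS.

RXNMapper can map an existing atom onto a newly added one, inventing a bond change. A possible explanation for this, and for the gap, is that it learned mainly from balanced reactions, whereas metabolic records usually omit co-reactants.

For exact agreement on MetaQSAR, use MCS or LocalMapper. Report exact, partial and neighbour-only matches separately, because counting any overlap puts RXNMapper slightly ahead.

Better still, follow MCS with chemical rules:

1. Standardise charges and tautomers. Test whether the metabolite is the substrate plus non-hydrogen atoms (addition) or minus them (elimination).
2. For additions, label atoms gaining a neighbour. Detect glutathione conjugation first and label the atom receiving its sulfur.
3. For eliminations, label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, label the carbonyl carbon.
4. Treat the rest as complex. If skeletons match, label changes in hydrogen count or charge. Otherwise, use a looser MCS and label changed environments.
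5. Add symmetry-equivalent atoms.

These rules deliver most of the gain. The full set, AutoSOM, exceeds 90% exact agreement on MetaQSAR, which inspired it. It does about as well on MetaTrans, a human dataset, once records combining several reactions are excluded. Set those aside yourself, because AutoSOM cannot flag them. Focus review on complex reactions, where about a fifth miss. One workable way to estimate accuracy is to hand-check 140 random reactions, giving a five-point margin at 95% confidence if accuracy is near 90%.

Whether the mapper gap extends to other metabolite collections, biodegradation pathways or balanced records isn't established, so check there. Mapper choice is irrelevant if you take sites directly from curators or compute only mass or formula changes.

To check, run your mapper and MCS on about 100 of your own pairs, including hydroxylations, and inspect the maps wherever labels differ. If they rarely differ, keep your mapper, though both may still miss experts' sites. If its maps are right but the labels depart from expert judgement, change the labelling rules. If its maps are wrong and MCS gets those pairs right, switch to MCS. If both are wrong, try remapping with any missing co-reactants added, and hand-label whatever still fails.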